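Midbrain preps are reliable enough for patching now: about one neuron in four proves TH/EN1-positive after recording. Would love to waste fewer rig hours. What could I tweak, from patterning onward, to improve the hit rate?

Choosing cells better will probably save the most rig time. A TH or PITX3 knock-in reporter is best. A TH-promoter virus is quicker but leaky, so validate it by staining. The live dye FFN102 is another option if your neurons express enough DAT.

First, count TH/EN1 among neurons on an unpatched coverslip. If it's well above 25%, you're picking the wrong cells or washing out TH, so keep recordings short and mark cells with 0.2% biocytin.

If it's also around 25%, titrate CHIR in 0.1 µM steps and give 100 ng/mL FGF8b from days 9 to 16, selecting on EN1 with OTX2 retained. If you stop purmorphamine after about a week, test continuing it to day 16 too, since early withdrawal may limit EN1 despite good FOXA2. CORIN sorting can enrich progenitors further.

At the rig, favour larger somata with slow, regular firing in cell-attached mode. Sag alone is unreliable.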